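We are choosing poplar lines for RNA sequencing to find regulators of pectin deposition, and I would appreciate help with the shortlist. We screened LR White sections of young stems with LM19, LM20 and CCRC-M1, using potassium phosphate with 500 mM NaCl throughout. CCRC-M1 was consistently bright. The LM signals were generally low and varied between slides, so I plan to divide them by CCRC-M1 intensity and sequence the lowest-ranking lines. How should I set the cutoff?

Hold off on a cutoff, because your ranking may reflect the buffer. Rat LM antibodies can bind unreliably at the salt concentration used for mouse CCRC antibodies. Dividing by CCRC-M1 cannot correct a loss that it does not share.

1. Cut replicate consecutive sections from a few lines and a known positive tissue. Process them in 10 mM potassium phosphate, pH 7.2, with either 100 or 500 mM NaCl in all washes and the anti-rat secondary solution. Keep everything else identical, and include no-primary slides for each. This pilot is worthwhile because the salt effect is a bench observation from Arabidopsis, of unknown size.

2. If specific labeling improves at 100 mM, rescreen every line with both LM antibodies in that buffer. Your CCRC images can stand. If the positive tissue fails either way, investigate the secondary and primaries before continuing.

3. Shortlist lines that fall reproducibly below your reference line, setting the cutoff from variation among replicate plants in the validated screen.

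4. Confirm pectin content chemically before sequencing, since masking or altered esterification can also lower labeling.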